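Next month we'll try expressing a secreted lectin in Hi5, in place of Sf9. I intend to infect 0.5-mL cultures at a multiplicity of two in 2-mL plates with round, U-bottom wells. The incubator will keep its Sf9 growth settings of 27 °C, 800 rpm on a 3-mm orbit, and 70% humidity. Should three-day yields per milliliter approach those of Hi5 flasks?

You are putting larger objects into a flow chosen for smaller ones. Gravity gains on drag as diameter increases, so the same swirl may no longer keep them aloft.

Hi5 are bigger than healthy Sf9, and at 800 rpm they settle and grow poorly. I'd expect yields below your flasks, though I can't say how far, and you might wrongly reject a good host.

Raise the speed to 1,200 rpm, which is what this plate and orbit call for. That takes the acceleration from about 1.1 to 2.4 g. Use it for amplifying the virus too, because Sf9 swell and settle after infection. Check both infected cultures for sediment directly after stopping the shaker, and run a Hi5 flask alongside to judge the yield.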